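The inhibitor LDN-193189 is meant to shut down a signalling branch called SMAD1/5, so that you can ask what cells do without it. When the stimulus is the growth factor TGF-β, though, some signal persists, possibly through a neighbouring receptor. A little of a second inhibitor finishes the job.

Microbiologists meet something similar when they cut the supply of a surface sugar that the antibacterial protein colicin N needs. The bacteria still spill potassium almost normally, perhaps because a trace of sugar suffices. By different routes, both treatments fall short of elimination and make their targets seem unimportant.

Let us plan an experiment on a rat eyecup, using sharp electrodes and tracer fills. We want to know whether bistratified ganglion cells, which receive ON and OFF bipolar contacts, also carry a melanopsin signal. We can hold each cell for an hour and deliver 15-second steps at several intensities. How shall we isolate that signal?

We will be arguing from what is left over, so whatever we fail to eliminate joins our result. Glutamate antagonists take the place of the inhibitor and the deletion, and residual cone input could pass for melanopsin.

In flat-mount mouse retina, 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX can leave an OFF response, a sustained hyperpolarization with possible offset bursting. GluK1 kainate receptors are probably responsible. Some labs detect no leak, though population spikes could overlook one, so we must check in rat.

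Apply those drugs, record, and then add our own second inhibitor, the GluK1 antagonist ACET, at 1 μM. Include time-matched controls, and compare each step's last five seconds with baseline. Leakage should largely go, and only a slow depolarization that remains is a candidate for melanopsin.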